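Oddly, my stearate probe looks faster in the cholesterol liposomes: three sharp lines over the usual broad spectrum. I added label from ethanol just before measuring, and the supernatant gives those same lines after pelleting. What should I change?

Those sharp lines are almost certainly free probe tumbling in the buffer, as your supernatant shows. Cholesterol reduces stearate partitioning into the bilayer, and even a few percent of free label looks prominent because its lines are so narrow.

1. Add the probe to the lipids in organic solvent before drying the film, at about 0.5 to 1 mol%. For existing liposomes, dry the probe in a tube, add the suspension and incubate for about 30 minutes above the lipid transition. Both routes avoid ethanol.

2. Raise the lipid concentration to roughly 20 to 50 mM, or pellet the liposomes and measure them with little buffer. This shifts the equilibrium towards the membrane, whereas washing alone lets more probe leave.

3. Keep pH and temperature matched across samples, since ionised stearate is more water soluble.

If the sharp lines shrink greatly with film labelling at the same concentrations, incorporation was the problem. If they only shrink with more lipid, it was partitioning. For a stubborn remainder, subtract a scaled supernatant spectrum recorded with identical settings, or switch to the corresponding doxyl phosphatidylcholine, which stays in the membrane.

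Judge mobility from the broad component alone. In a fluid bilayer, cholesterol should generally increase its outer splitting.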